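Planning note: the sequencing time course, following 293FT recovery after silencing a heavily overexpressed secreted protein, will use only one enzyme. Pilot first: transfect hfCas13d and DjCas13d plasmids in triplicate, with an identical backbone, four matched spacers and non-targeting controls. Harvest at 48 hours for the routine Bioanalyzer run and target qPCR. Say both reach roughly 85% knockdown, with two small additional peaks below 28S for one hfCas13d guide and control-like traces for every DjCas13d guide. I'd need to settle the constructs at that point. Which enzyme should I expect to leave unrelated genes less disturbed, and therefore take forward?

An abundant target activates many Cas13 molecules, so collateral cleavage is a real risk for both enzymes. Matched backbones, spacers and knockdown make weaker delivery or activity an unlikely explanation for the cleaner DjCas13d traces. The extra peaks, if present across replicates and absent from non-targeting controls, suggest collateral activity with one hfCas13d guide.

The difficulty lies in interpreting a normal trace. Fragmentation of 28S is a useful warning for enzymes such as RfxCas13d, the parent of hfCas13d, because they cut exposed ribosomal sites and leave stable fragments of resolvable size. That depends on the enzyme's sequence preference and access to folded RNA. DjCas13d is a different orthologue and need not share either property. It could degrade messenger RNAs while sparing 28S, and a total RNA trace dominated by ribosomal RNA would barely change. Target qPCR would not expose this either, particularly if the reference transcript also fell.

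The pilot thus counts against one enzyme and guide combination without ranking the enzymes. Three hfCas13d guides look just as clean as the DjCas13d guides. A wrong choice would be costly, because recovery from collateral damage could resemble recovery from secretory load throughout the time course.

The relevant comparison is of messenger RNA itself, and the pilot can supply the material. Add external RNA standards in proportion to cell number at harvest, since ordinary normalisation can conceal a broad loss. Then sequence, at modest depth, the triplicates for one effective matched spacer with clean traces and the non-targeting control for each enzyme, making twelve libraries. Relief of secretory load should be similar at equal knockdown, so additional widespread depletion with one enzyme would point to collateral damage.

Neither enzyme can yet be expected to be cleaner, and the constructs should wait for that comparison. Take forward whichever disturbs unrelated transcripts less, with the spacer tested. If they are indistinguishable, take DjCas13d, using its uniformly normal traces only as a tiebreaker.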